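A crystallographer screening small compounds would naturally assume that density differing from the average crystal means something has bound. I read that floppy loops, in an enzyme lacking its cofactor, can vary enough to flood the screen with false hits. Crystals soaked only in solvent are the recommended check.

My other reading concerned young mouse cortex. Synaptic spots are matched between daily images, and one that has wandered is logged as both a disappearance and a birth, exaggerating turnover. The physical causes differ, but each method makes many comparisons and promotes whatever fails to match into an event.

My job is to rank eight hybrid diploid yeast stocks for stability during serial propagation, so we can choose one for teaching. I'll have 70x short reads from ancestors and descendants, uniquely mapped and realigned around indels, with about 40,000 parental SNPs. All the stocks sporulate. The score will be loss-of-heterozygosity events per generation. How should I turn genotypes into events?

The ancestor is my average crystal, or yesterday's image. A heterozygous patch that reads as homozygous is my restless loop or wandering spot. With so many markers, believing every patch would inflate the scores, and I might reject a stable stock for having noisier calls. I have no cofactor to quiet the background, but I can examine the same chromosomes in haploids, which are easier to genotype.

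The size at which to worry is an empirical matter. Despite this depth and processing, runs of under ten SNPs, especially two or three, can be false, probably from errors in calling diploids. I'll provisionally score runs of at least ten, before any merging. From several descendants I'll dissect a tetrad and sequence all four spores, expecting 4:0 for true tracts. For each SNP count I'll divide contradicted tracts by those tested, then rank the stocks using the smallest cutoff from which that fraction stays at zero. Shorter candidates won't enter the score.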